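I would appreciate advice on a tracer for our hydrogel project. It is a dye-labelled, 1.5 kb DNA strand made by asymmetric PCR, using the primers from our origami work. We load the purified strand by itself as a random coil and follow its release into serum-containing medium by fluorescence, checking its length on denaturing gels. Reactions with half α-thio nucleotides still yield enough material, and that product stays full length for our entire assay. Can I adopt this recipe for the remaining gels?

Yes, keep the recipe. Heavy substitution causes trouble when a strand must fold with staples into a wireframe particle. In that situation, assembly deteriorates while PCR is still productive, and about 15–20% α-thio-dNTP is the better choice. Your tracer is loaded alone as a random coil, so it has no designed fold to lose. Adequate yield and persistence at full length are the right criteria, and you have both.

1. Continue supplying all four bases in the same ratio. At 200 µM total per base, that means 100 µM normal and 100 µM α-thio nucleotide.
2. Pool enough reactions for the whole series and gel-purify them together, so that every hydrogel receives the same material.
3. Confirm the length of the pooled product on a denaturing gel.
4. Use one serum lot throughout, since nuclease activity varies between lots.
5. Run the release assay as planned, and check a final sample on a gel to make sure that the fluorescence still belongs to full-length tracer.

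There is no reason to lower the substitution for this use.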